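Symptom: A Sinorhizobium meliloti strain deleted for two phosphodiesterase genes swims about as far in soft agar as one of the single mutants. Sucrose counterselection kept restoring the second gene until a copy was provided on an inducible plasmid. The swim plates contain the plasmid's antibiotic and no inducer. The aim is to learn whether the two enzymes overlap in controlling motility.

Omitting inducer is the usual way to remove the protein, but leaky expression can preserve single-mutant behavior. The plasmid may be dispensable now that construction is over.

Remedy: Freeze the strain, passage it without antibiotic or inducer, and pick antibiotic-sensitive colonies. Confirm both deletions and plasmid loss by PCR. Sequence the parent, intermediate and cured genomes, and test any extra mutation. Repeat the swim assay, with growth curves, beside plasmid-free controls without either additive. Return to depletion only if the mutant specifically retains the plasmid, or cured clones are very sick or suppressor-dependent.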